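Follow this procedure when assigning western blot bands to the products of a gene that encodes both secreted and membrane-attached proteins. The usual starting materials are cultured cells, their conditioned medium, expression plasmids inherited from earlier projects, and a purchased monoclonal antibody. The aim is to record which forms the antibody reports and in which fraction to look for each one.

The first two steps matter most. A catalog's isoform label can lead you to expect too few bands, and its domain label can lead you to expect too many.

1. Translate every plasmid insert, reconcile its name with the database, and group identical proteins. Separate names sometimes reflect only different untranslated regions.
2. Align each protein with the immunogen from its first residue to its last, and mark off segments by which isoforms contain them. Immunogens can cross a domain boundary into a variable tail that several isoforms partly share.
3. Record proteins containing every segment as expected positives and those containing some as unresolved. A monoclonal binds one site, which a partial match may or may not include.
4. Transfect each tagged isoform separately, and include empty vector to reveal background. Put tags where they will survive processing. For a GPI-anchored protein, try just upstream of the anchor signal, because that signal is cleaved off.
5. Incubate one blot with both the monoclonal and an anti-tag antibody from another species, and image separate fluorescence channels. Overlapping bands show recognition. Tag signal alone shows that the protein was made but missed. Verify with an antibody to a common domain.
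6. Identify the segment that all recognized proteins contain and all missed proteins lack. This is the likely epitope region, so use it to predict the remaining isoforms.
7. Predict and measure lysate and medium separately. Pro-domain removal can shrink a secreted protein, and release of anchored proteins ranges from faint to abundant. Tags shift sizes slightly, and unconcentrated medium may give weak signals.
8. Record the epitope as inferred until deletion or peptide competition confirms it. Binding that depends on folding or modification can mislead, and if every isoform reacts, you cannot narrow the site beyond their shared sequence.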